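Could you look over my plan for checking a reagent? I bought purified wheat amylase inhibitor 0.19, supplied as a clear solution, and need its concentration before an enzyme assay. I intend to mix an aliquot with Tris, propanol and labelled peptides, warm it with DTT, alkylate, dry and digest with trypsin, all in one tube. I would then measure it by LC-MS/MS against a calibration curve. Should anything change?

Your plan can stand. Propanol workflows become a concern when inhibitors are extracted from flour and precipitated with acetone. There, 0.19 often comes out lower than with ammonium bicarbonate, although laboratories disagree and anyone analysing flour should compare both. Your protein is already dissolved and stays in one tube, so none is discarded in a residue or supernatant. Digest replicate aliquots, confirm that longer digestion adds no signal, and read the amount from your curve. Divide that amount by the original aliquot volume to obtain the stock concentration.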